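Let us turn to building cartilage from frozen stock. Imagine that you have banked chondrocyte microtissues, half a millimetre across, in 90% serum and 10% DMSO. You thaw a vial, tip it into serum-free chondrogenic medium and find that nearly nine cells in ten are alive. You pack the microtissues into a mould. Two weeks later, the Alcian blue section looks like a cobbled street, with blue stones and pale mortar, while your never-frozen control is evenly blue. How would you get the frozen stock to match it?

Change the wash. Losing protein abruptly can kill the outermost cells, and those surfaces become your mortar. Your count hides this, because a dead 10 µm rind still leaves 88% alive. The pale seams persist, so do not wait for remodelling.

Remove the DMSO first, washing each 1 mL in 10 mL of warm, DMSO-free medium containing 90% serum. Give five minutes in 50% serum, five in 10%, and then wash into serum-free medium. We suspect oncotic shock, but the evidence is thin, so compare both washes by confocal live/dead imaging.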